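Dear Amara,

A brain scan can seem free of motion artefacts when it isn't. Once spoiled frames are deleted, connectivity may show no relation to average head movement, yet still depend on how many frames each person lost. The average omits the worst moments.

Likewise, a cartridge collecting organically bound metals from river water at natural pH lets most charged molecules escape with their metals, leaving a small, selective extract. In both cases, what gets discarded differs from what gets measured. Now to your beetles.

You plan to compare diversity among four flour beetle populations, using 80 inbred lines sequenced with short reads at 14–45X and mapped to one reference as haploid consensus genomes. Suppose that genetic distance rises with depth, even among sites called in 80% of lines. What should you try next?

Demanding 100% is tempting, but admission already depends on being easy to read, and such rules remove the unusual. In flies, variable sites fail most often, and I suspect that beetles are similar. Those sites would escape like the charged molecules, lowering diversity, while a flatter depth trend reassured you as falsely as the motion average. See whether per-site diversity falls as you tighten the requirement.

Control depth by choosing genomes. Plot each line's distance to the reference against depth, and keep lines above the point where it levels off. Tolerate missing calls, comparing each pair wherever both are called. Compare shallower lines only with others of similar depth.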